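Buffer identity can change an enzyme's activity enough to distort its apparent pH optimum. The purified cyanobacterial fatty acid α-dioxygenases CalDOX and LepDOX are much less active in 0.1 M sodium phosphate than in acetate (pH 6) or Tris (pH 7) at the same pH. In Davies universal buffer, activity is detectable only at pH 7 and is about tenfold lower than in Tris, whereas in suitable single buffers it stays near maximal from pH 6 to 9. Using one universal mixture to eliminate buffer effects can therefore turn a broad plateau into a false, sharp optimum. One possible reason is inhibition by a component such as phosphate, which the mixture carries to every pH, although ionic strength could instead be altering fatty acid availability. Normalizing cancels only a loss that is proportionally the same at every pH.

1. Measure the profile in separate buffers instead of phosphate or a universal mixture. A workable series, each at 0.1 M, is sodium acetate at pH 4–6, Tris–HCl at pH 7–9 and glycine–NaOH at pH 9–10. Expect little activity at pH 4–5 even in acetate. Acetate at pH 6 and Tris at pH 7 buffer weakly, so verify the reaction pH. PIPES also appears to reduce CalDOX activity, and a plant homologue appears sensitive to PIPES, HEPES and MOPS.

2. Hold the other conditions constant. Measuring initial oxygen consumption at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100 works. Fatty acids are less soluble when protonated, so the profile reflects the substrate as well as the enzyme.

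3. Plot each buffer as its own series, including any shared pH values. A difference at the same measured pH is a buffer effect and should not be averaged away.

4. For a different homologue, compare initial rates side by side in your usual buffer and 0.1 M Tris–HCl, both at pH 7, with everything else identical. A clearly lower rate in your usual buffer shows that buffer choice affects the assay.

Whether the phosphate effect extends to other homologues, substrates or lower phosphate concentrations isn't established, nor is the behaviour of other universal mixtures. Phosphate is workable for whole-cell conversions, as resting E. coli cells expressing either enzyme make aldehydes in 0.2 M potassium phosphate at pH 7.4. For a purified α-dioxygenase, default to Tris–HCl at pH 7 for routine assays and separate acetate, Tris and glycine buffers for the pH profile.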